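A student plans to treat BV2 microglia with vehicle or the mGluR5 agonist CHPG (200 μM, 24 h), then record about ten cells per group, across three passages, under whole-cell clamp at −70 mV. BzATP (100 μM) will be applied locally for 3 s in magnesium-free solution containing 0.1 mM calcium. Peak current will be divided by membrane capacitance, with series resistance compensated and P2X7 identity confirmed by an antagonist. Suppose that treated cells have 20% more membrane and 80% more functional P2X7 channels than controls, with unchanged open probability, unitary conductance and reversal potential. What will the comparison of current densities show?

The treated cells are larger, which matters because capacitance, the denominator of current density, scales with membrane area at roughly 1 μF/cm². Could the size change account for the difference between groups? It would do so if area changed while channel number stayed the same, but that would lower the density in these enlarged cells. If channel number merely kept pace with area, density would be unchanged. Here channel number rises much more than area, and dividing by capacitance correctly removes the contribution of growth.

Peak current is the product of channel number, open probability, unitary conductance and driving force. The last three are unchanged at −70 mV, so the inward current rises 1.8-fold. Capacitance rises 1.2-fold, giving a current density ratio of 1.8/1.2 = 1.5.

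**CHPG-treated cells will show a mean peak inward current density about 50% greater than controls.** For example, a control value of −20 pA/pF would become −30 pA/pF. This reflects a real increase in functional P2X7 channels per unit of membrane.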